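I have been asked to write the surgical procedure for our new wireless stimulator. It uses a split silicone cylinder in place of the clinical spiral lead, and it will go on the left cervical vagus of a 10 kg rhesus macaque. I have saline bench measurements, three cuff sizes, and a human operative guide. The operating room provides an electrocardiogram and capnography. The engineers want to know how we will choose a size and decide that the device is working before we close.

The usual approach is to fit the cuff to the intact cord found in the carotid sheath, but in a macaque that cord may include the sympathetic trunk. A cylinder would enclose both nerves just as a spiral would. I therefore need to settle the anatomy before choosing a size.

I will have the surgeon bluntly mobilize about 3 cm with vessel loops, then follow the trunk from end to end under the microscope. Seeing it separate at one level is insufficient, and failing to see it suggests fusion. A neighboring trunk gets dissected aside. A fused one requires gently opening the common adventitia or epineurium and separating the two with their fascicles spared. Only then will we size and seat the cuff, checking that neither it nor any anchor catches the trunk.

Impedance will tell me about the circuit, but nothing about which nerves are inside. For function, I want propofol and spontaneous breathing. The device must sustain biphasic pulses of 100 µs per phase at 30 Hz for 30 seconds, because breathing only begins to slow about halfway through. I will leave at least 30 quiet seconds on either side.

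Starting at 0.2 mA, I will increase the current until 100 × (rate − baseline) / baseline is repeatedly below −20% for breathing. A nearly steady pulse is expected and does not justify more current. A faster pulse sends us back to search for sympathetic tissue, reposition, and test again.

After about two weeks, I will look for falling nasal carbon dioxide during 10-second awake trains, stopping if the animal seems uncomfortable.

The guide values of 0.8–1.2 mA anesthetized and 0.5–1 mA awake rest on limited experience with helices, so I must measure our own. I also cannot promise purely vagal stimulation, since the vagus itself can carry sympathetic fibers.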